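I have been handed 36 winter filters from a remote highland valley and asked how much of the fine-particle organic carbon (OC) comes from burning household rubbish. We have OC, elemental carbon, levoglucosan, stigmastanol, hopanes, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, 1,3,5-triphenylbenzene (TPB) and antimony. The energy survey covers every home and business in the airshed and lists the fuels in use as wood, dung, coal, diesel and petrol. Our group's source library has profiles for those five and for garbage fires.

This calls for a chemical mass balance, fitting each marker as C_i = Σ_j F_ij S_j, where F is the marker-to-OC ratio and S is source OC. Is my source list enough?

The omission I would worry about is natural gas or LPG. Gas emits little OC but can supply much of the PAHs. Where it is burned and left out, garbage can take over those PAHs and grow by roughly half, even with TPB fitted and the diagnostics nearly unchanged. But the survey covers the whole airshed, and neither fuel is used. There are no gas PAHs to reassign, so I will go ahead with the usual six sources.

1. I will fit TPB, PAHs and odd and even n-alkanes alongside the other carbon markers, weighting by uncertainty.
2. I will calculate each source's share of each marker, F_ij S_j/C_i, before dropping anything as minor. The modified pseudo-inverse normalized matrix will show which species drive garbage.
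3. I will check collinearity, especially between wood and dung, and report them together if they cannot be separated.
4. I will read the marker residuals along with R² and χ². Overpredicted TPB would suggest that garbage is absorbing another source. A smaller unapportioned remainder will not decide which run I prefer.
5. I will swap garbage and biomass profiles one at a time. This deserves most of my effort here, since a smoldering garbage profile can nearly double that estimate and biomass can move severalfold. Those sizes rest on limited evidence, so my own reruns will set the range. Stigmastanol will help me judge the role of dung.
6. I will compare logged TPB with logged antimony as a qualitative check, expecting only moderate correlation.

Then I will report garbage OC as a fraction of measured OC, with its sensitivity range. No gas profile is needed.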